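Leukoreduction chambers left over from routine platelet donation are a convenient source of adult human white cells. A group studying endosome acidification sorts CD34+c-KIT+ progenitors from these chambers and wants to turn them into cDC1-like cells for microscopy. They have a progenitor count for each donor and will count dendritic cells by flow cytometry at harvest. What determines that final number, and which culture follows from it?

Plate the progenitors immediately on irradiated human marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1, mixed 3:1, in FLT3L-based cytokine medium for two to three weeks. The reasoning starts from output = input × expansion × cDC1-like fraction. Without mobilization, input is tiny. Cytokines alone may add no expansion, and OP9-only feeders add little. MSCs presumably support growth, lifting expansion about tenfold over OP9/OP9-hDLL1, to around 100-fold. With hDLL1 still providing Notch signaling, the fraction rises too. Because laboratories disagree, measure both factors on each stroma with your own donors.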